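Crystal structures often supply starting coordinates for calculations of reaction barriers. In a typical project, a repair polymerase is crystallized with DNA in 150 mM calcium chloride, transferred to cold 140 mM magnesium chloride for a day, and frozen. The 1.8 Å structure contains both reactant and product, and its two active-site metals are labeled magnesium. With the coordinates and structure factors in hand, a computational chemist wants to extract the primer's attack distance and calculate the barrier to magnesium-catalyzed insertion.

Both quantities depend on the identity of the metal at catalytic site A, which positions the attacking oxygen. After this preparation, that site may still be roughly 70-80% calcium. A calculation could therefore attribute a largely calcium-bound geometry to magnesium. Convincing magnesium at nucleotide site B offers no assurance, because the sites exchange separately. Nor does product, which accumulates over hours while the metal occupancy describes only the instant of freezing.

Re-refine the site before using the coordinates.

1. Record all cations in the preparation, including buffer and nucleotide counterions.

2. Replace the site A atom with overlapping calcium and magnesium at occupancies of 0.7 and 0.3. Limit the total to one and keep the B-factors similar to those of the ligating atoms. Let site B and the reactant/product ratio vary independently, and repeat from other initial values.

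3. Cross-check with a calcium-only model. If its occupancy is p and the site is full, the calcium share is about (18p − 10)/8, since calcium has 18 electrons and magnesium or sodium has 10. An occupancy near 0.56 requires no calcium.

4. Relax the restraints and examine the bonds to oxygen. Expect about 2.1 Å for magnesium, 2.3-2.5 Å for calcium or sodium, and intermediate lengths for mixtures.

5. If Friedel pairs are available, look for an anomalous calcium peak. Its absence means something only when phosphorus or sulfur can be seen.

Evidence for such high retention is limited to one crystal form, so let these checks decide. If there is no excess scattering and the bonds are short, use the magnesium model. If calcium is substantial, report the attack distance as belonging to a mixed site, with approximate occupancies. For the barrier calculation, seek coordinates from crystals grown without calcium, or from ones whose exchange has been verified directly.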